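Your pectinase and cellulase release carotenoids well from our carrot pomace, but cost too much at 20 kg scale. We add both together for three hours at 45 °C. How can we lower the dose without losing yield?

I'd first try cutting the cellulase to a quarter while keeping the pectinase as it is. Pectin holds carrot cells together and limits access to the cellulose, so pectinase often does most of the useful work. Try giving it an hour's head start, then adding the cellulase for the remaining two hours.

Before that, check the pH and particle size. Most fungal preparations work best around pH 4.5 to 5, while carrot is nearer 6, so adjusting with citric acid may allow a sizeable cut by itself. Wet milling as finely as practical also helps, because every cell broken mechanically is one the enzymes needn't open. Use only enough water to keep it stirring, roughly one to two parts per part of wet pomace, and check that the middle of the batch really reaches 45 °C.

You can find the cheapest mix in a day with 100 g portions from one milled, pH-adjusted lot. Test pectinase at 100, 50 and 25% of your current dose against cellulase at 50, 25 and 0%, in duplicate, alongside your present process and a no-enzyme control. Recover the carotenoids as usual, read a solvent extract at 450 nm, and compare enzyme cost per gram recovered. Sample at three and five hours, since extra time can replace some enzyme. I wouldn't go overnight, as spoilage and oxidation can cancel the gain, and I'd keep the vessels covered and dark.

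If yield still falls, blanch the pomace at 85 to 90 °C for a few minutes and cool it before dosing. That softens the tissue and inactivates the carrot's oxidising enzymes, though you'll need to count the heating cost. Another option is to reuse a third to a half of the separated liquid in the next batch, which recovers some pectinase but less cellulase, as that sticks to the solids.

Confirm the winner on one 20 kg batch, because poorer mixing may call for slightly more enzyme.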